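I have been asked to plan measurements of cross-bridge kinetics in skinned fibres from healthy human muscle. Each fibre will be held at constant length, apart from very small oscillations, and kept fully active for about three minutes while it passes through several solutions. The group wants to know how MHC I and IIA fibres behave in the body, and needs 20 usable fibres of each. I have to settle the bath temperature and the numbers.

My instinct is to cool the bath or budget for heavy fast-fibre losses, but their heat fragility appears to depend on protocol, and cooling can reverse solution effects. I will fix the ends with glutaraldehyde, activate once at 15°C, then work at 37°C with oscillations of 0.05% of length. I expect about 5% exclusions in either type and will allow up to 12%. Using 20/(1 − loss), that means 22–23 per type, before adjusting for abundance. The evidence comes from one laboratory, so I will track tension loss by type.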